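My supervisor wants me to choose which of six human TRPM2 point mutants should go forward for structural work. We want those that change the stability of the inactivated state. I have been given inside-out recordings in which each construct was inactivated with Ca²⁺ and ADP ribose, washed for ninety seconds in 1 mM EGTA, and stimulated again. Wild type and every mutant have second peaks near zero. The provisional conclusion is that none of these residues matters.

I cannot rank constructs with an assay stuck at its floor. Recovery runs at roughly k₀ / (1 + [Ca²⁺]/K), where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. For human TRPM2, K appears so small that the 1 nM Ca²⁺ remaining in EGTA blocks visible recovery. Very different mutants could all score zero.

The shortlist must wait for recordings at low picomolar Ca²⁺. I will wash with 10 mM CDTA in 140 mM Na-gluconate and 10 mM PIPES, pH 7.1. I will exclude Mg²⁺ because it occupies CDTA, and ADP ribose because it stabilizes the trapped state. Every bath will contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP.

Using sparse 1–2 s test pulses, I will fit normalized peaks against accumulated wash time and compare both time constants and plateaus. Wild type should recover only partly.

That expectation rests on qualitative evidence, so I will first confirm it with equal EGTA and CDTA washes on one wild-type patch. I also cannot exclude CDTA stripping structural metals.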